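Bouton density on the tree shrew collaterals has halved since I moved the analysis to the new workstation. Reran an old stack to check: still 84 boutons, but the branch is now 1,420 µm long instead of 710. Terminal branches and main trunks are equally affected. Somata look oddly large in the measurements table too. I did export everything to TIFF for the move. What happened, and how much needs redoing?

The TIFF export almost certainly lost or changed the spatial calibration, so the software is using twice the true pixel size. That doubles lengths and halves density while leaving counts intact. A 0.5 µm pixel defaulting to 1 would do exactly this.

1. Open the original and its TIFF and compare voxel sizes and pixel dimensions (Image, then Properties, in Fiji). If they match, look for a wrong objective profile or global scale on the new workstation.
2. Restore x, y and z from the acquisition metadata for each stack, since zoom may have varied. A stage micrometer imaged at the same settings will recover x and y if the metadata are gone.
3. Rerun your test branch. It should return to 710 µm, or 11.8 boutons per 100 µm.

Only measurements made since the move need correcting, and you can usually rescale the tracings without redrawing them. If all three axes doubled, divide lengths by two, areas by four and volumes by eight. If z was unaffected, rescale the coordinates and recompute 3D lengths. Repeat anything that used settings in micrometres, such as bouton size thresholds or Sholl intervals.

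Opening the native files through Bio-Formats should prevent a recurrence.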